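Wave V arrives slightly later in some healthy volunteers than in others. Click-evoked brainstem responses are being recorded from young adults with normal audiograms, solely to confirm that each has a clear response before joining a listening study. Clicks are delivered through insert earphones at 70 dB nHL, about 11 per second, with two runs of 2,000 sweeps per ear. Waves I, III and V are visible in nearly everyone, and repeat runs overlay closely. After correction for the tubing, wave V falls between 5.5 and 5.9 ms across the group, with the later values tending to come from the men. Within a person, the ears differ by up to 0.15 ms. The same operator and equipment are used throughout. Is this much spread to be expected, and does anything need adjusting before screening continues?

Yes, that spread is expected, and nothing needs adjusting. At 70 dB nHL, wave V in young adults typically falls around 5.5 to 5.9 ms, with a standard deviation of about 0.2 ms, so your group is quite tightly clustered. Men tend to be 0.1 to 0.2 ms later than women, which is usually attributed to differences in head size and cochlear length. An ear difference of 0.15 ms is also comfortably below the 0.3 to 0.4 ms that would usually prompt a closer look.

Your level, rate and sweep count are all standard, and the closely overlaying runs show that you are averaging enough. For admission to the study, a repeatable wave V in each ear is a sensible criterion, and it is worth writing down so that everyone is judged alike. You don't need separate limits for men and women for this purpose.

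The occasional indistinct wave I or III is no reason to exclude someone with a clear wave V. Wave I in particular is small and easily lost in noise. If you want to see it better, raise the click to 80 dB nHL or move the mastoid electrode to the earlobe, and label that run separately because a louder click shortens the latencies.

Should a future volunteer show a wave V beyond about 6.2 ms, or ears differing by more than about 0.4 ms, first reseat the foam tip and check for wax or a kinked tube, since a quieter click at the eardrum delays the response. If all the waves are late together, with the I to V interval still near 4 ms, sound delivery or the middle ear is the likely explanation. A persistent asymmetry or an interval above about 4.5 ms would merit an audiologist's opinion.

Carry on as you are, and keep each person's latencies and waveforms, as they will make useful local norms for this equipment.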